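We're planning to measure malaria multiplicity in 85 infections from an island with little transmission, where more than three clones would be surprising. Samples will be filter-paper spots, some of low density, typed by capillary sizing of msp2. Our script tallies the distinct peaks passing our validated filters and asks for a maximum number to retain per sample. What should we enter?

Best answer: An upper limit on clone number in a mostly single-clone population brings THE REAL McCOIL to mind. There, a generous ceiling can let samples with no heterozygous SNP calls receive very high estimates. The exact cause is uncertain, but the error requires a model that can propose clone numbers beyond what was observed.

Your script only counts peaks. One accepted peak gives a count of one whether the maximum is 4 or 40, and no sample's result depends on fitted allele frequencies or a starting guess. All the limit can do is cut off a longer list.

Enter something comfortably large, such as 20, apply your normal peak filters, and report the distinct alleles per sample as the usual minimum estimate of clone number.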